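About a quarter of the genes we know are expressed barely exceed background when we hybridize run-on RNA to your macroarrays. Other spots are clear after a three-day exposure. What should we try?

Try getting more labeled RNA onto the filter first. With other spots clear, you are probably at the sensitivity limit, and stable mRNAs can be abundant despite little transcription.

Before repeating, look up the weak spots in a genomic DNA hybridization and check their probe lengths.

- If they look normal with genomic DNA, boost the run-on. Use about 5 × 10^8 cells and 150 to 200 µCi of fresh UTP with no cold UTP, drain the sarkosyl well, and hybridize all the RNA in 3 to 5 ml for 40 to 48 hours.
- If they are weak with genomic DNA too, the probes are short or poorly spotted. Send us the gene list and filter number, particularly if they cluster by position, and try another filter.
- If the surrounding background is high, remove free nucleotide more thoroughly, prehybridize longer and add a 65°C wash in 0.2× SSC with 0.1% SDS.

Meanwhile, expose the current filter to a freshly erased screen for 7 to 10 days, which helps if membrane background is low. Keep it damp so it can still be stripped, and use the three-day scan for strong spots.

Report anything still faint as below detection rather than zero, and measure the important genes by 4-thiouracil labeling with RT-qPCR.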